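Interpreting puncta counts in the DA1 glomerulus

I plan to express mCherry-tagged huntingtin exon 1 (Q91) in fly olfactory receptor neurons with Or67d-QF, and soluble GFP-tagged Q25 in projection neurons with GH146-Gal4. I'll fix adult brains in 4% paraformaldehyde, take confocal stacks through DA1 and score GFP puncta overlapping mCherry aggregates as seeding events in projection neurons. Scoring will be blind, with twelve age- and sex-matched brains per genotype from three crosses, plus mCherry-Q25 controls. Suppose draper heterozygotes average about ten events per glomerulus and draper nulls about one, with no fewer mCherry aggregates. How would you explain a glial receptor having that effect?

The likeliest explanation is that glia are an intermediate in the transfer, with Draper-dependent engulfment giving aggregates a route from receptor neurons to projection neurons.

Draper lets glia recognise and engulf damaged axonal and synaptic material. Terminals burdened with Q91 are plausible targets. If some engulfed aggregates escape degradation, perhaps fragmented into smaller seeds, they could reach neighbouring dendrites and nucleate soluble Q25. Since the nulls have no fewer mCherry aggregates, the tenfold drop points to failed delivery or processing rather than a shortage of starting material.

Could the puncta simply be in the glia themselves? That would require GH146-Gal4 to supply them with enough GFP-Q25 to account for most of your events. In the adult antennal lobe, it is a well-characterised projection neuron driver that strongly labels DA1 dendrites, so glial expression is an unlikely explanation. It is reasonable to read these as projection neuron events.

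The counts alone would not prove that seeds pass through glial cytoplasm, since Draper-dependent remodelling of terminals could also promote direct transfer. I would next knock down draper in glia and restore it in the glia of nulls, using an independent driver system, to establish where it acts. Then I would give glia their own Q25 reporter in a third colour and run a time course. A relay predicts that glial seeding appears first, and that some projection neuron aggregates carry all three labels.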